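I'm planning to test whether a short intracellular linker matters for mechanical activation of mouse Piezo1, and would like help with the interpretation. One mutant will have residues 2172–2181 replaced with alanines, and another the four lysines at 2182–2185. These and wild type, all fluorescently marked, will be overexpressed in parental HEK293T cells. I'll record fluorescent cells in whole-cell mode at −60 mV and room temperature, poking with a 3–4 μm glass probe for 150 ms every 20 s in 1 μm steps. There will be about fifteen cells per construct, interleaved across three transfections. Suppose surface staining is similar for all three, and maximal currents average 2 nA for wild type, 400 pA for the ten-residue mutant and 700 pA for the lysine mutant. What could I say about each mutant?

The electrode reports any current evoked by the poke, so I first ask what a dead mutant would give. Parental HEK293T cells have some endogenous Piezo1, but their poking currents are usually absent or roughly tens of picoamperes. Background would need to be around ten times that to explain 400 pA, and more for 700 pA. Probe-induced leak is also an unlikely explanation if the responses are graded, inactivate and return to baseline. A few vector-only cells would document the floor, but I would not expect them to change the reading.

I then ask what makes a peak smaller. It depends on channel number, open probability and unitary current. Similar surface staining argues against the three- to fivefold loss of surface channels needed here. However, a higher activation threshold, faster inactivation or lower conductance could each contribute, and the largest response before losing a cell may not be saturating. That limits how precisely I can name the mechanism.

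I would say that both mutants reach the surface and remain mechanically activatable, but are substantially impaired. Replacing residues 2172–2181 leaves about 20% of wild-type current, and replacing the four lysines leaves about 35%. Both segments therefore matter for normal mechanically evoked activity, although neither substitution abolishes it. I would not rank the two mutants unless the cell-to-cell spread supports it. Current against indentation and inactivation kinetics from the same recordings, plus single-channel amplitudes, would show whether the defect lies specifically in coupling force to opening.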